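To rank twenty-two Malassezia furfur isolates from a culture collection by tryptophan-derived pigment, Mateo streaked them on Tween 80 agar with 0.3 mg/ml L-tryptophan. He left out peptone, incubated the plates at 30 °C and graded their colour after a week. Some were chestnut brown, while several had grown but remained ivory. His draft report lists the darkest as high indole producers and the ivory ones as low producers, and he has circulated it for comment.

The low assignments are not yet supported. At up to 0.5 mg/ml tryptophan, Tween 80 agar can make a capable strain look weak. Omitting peptone is not enough, since pigment is also favoured by a separate carbon source and by sulfate or sulfide. This agar's lack of added sulfur is a plausible but unproven cause. Mateo should proceed as follows.

1. Change the base, which matters most. The default is peptone-free mDixon, containing 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40 and 2 ml glycerol per litre. The alternative is minimal medium, containing 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20 and 4 g ox bile per litre. Add 20 g agar per litre for plates, and no peptone or ammonium.

2. Grow every isolate at 30 °C with 0, 0.1, 0.25 and 0.5 mg/ml L-tryptophan, photographing on days 4 and 8. Score both colony and surrounding agar against the isolate's tryptophan-free control, using uninoculated plates for background. Rank where colour has not saturated.

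3. Move pale candidates to the other base and allow about ten days for slow producers. Browning there shows that the phenotype depends on the medium.

4. Follow the shortlist in liquid medium for a week. Correct for growth by calculating (OD400 of cell-free supernatant − OD400 of blank) / culture OD600.

5. Compare cultures with and without tryptophan by LC-MS or an aryl hydrocarbon receptor reporter, because pale cells can still make indoles.

He should call an isolate low only if it grows comparably, stays pale on both bases and is low in the compounds or activity of interest. The evidence behind this choice of media is thin, and neither base is proven superior. Running his original agar alongside would show whether it misled him. The ranking may not predict production on skin.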